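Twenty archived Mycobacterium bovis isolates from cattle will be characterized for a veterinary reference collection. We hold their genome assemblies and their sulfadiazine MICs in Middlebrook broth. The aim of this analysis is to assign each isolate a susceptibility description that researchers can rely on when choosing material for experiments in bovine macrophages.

Each entry will list metH status and three MICs: in plain broth, with 1 µM cyanocobalamin (B12), and with that supplement plus 1 mM L-methionine. Every run will require a MetH-intact comparator and growing drug-free controls.

Plain broth lacks the B12 probably available inside cells. In MetH-defective M. tuberculosis, including CDC1551, the vitamin silences the backup enzyme MetE, stalling folate recycling and greatly increasing sulfonamide sensitivity. We cannot assume that these isolates behave likewise, so large MIC decreases that withstand methionine will be checked in macrophages before annotation.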